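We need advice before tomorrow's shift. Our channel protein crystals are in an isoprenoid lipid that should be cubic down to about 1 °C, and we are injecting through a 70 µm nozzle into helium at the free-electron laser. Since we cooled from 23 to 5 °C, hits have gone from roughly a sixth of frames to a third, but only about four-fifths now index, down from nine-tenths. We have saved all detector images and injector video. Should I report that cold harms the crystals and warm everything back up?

Reporting damage now would mistake a likely gain for a loss. Your indexed frames have risen from about 15% to 27% of those collected. Cold can make a cubic phase stiffer, so the same nozzle delivers a fatter stream that clumps under the pulses and resists breaking away. More shots then strike crystals, and more strike several at once.

Tonight, evaluate −(1 − H)ln(1 − H)/H for each hit fraction H. It predicts that 91% of your warm hits and 81% of your cold hits contain just one crystal, enough to explain the whole decline.

Then measure several dozen stream diameters per temperature from video recorded with X-rays on, and look for multiple lattices among the unindexed hits. These checks matter because the explanation rests on sparse evidence. Also look for sharp wide-angle rings, since ice or solidified lipid would overturn it.

To test crystal quality directly, merge the same number of patterns from each run. If resolution and signal-to-noise hold up, remain at 5 °C, budget from the 27% yield, and try multi-lattice indexing to recover the overlaps.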